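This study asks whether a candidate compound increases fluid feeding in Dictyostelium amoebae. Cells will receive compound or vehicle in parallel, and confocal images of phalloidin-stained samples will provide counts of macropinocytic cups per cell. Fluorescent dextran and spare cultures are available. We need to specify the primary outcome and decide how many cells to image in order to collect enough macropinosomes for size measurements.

The primary outcome will be dextran-filled vesicles per cell after a timed pulse and wash, compared across at least three independent preparations, with cells nested within preparations. Cup counts will be secondary, because stalled or abortive cups can accumulate without delivering fluid. Gadolinium raises cups without detectably raising uptake in Hydra, although this compound in amoebae may raise both. For each arm, the number of cells imaged will equal the vesicle target divided by vesicles per vehicle-treated cell. We will lower that number only if a dextran pilot demonstrates a gain.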